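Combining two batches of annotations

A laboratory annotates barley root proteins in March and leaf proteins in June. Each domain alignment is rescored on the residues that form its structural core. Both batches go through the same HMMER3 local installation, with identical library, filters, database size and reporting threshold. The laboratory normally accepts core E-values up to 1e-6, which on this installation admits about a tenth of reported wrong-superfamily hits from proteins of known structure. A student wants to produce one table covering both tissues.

The student should apply 1e-6 to both batches and combine the accepted hits, keeping a column for tissue.

Pooling needs more care when the rescored alignments come from different programs. Reported wrong-superfamily hits tend to look more significant on their fold-critical residues under HMMER3 local than under HMMER2 glocal. In such a mixture, each program needs its own empirically determined cutoff, and HMMER3's may have to be roughly 100 to 1,000 times stricter to pass the same fraction of negatives.

Here, one program produced every alignment under one set of conditions, and the cutoff has already been checked under those conditions. Running the searches three months apart does not change what a score means. There is no difference between programs to correct, so a fresh calibration for each batch is unnecessary.

The table legend should give the software version, library and cutoff. If it quotes the one-in-ten rate, it should describe this as the share of reported negatives that pass. The share of table entries that are wrong is a separate quantity.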